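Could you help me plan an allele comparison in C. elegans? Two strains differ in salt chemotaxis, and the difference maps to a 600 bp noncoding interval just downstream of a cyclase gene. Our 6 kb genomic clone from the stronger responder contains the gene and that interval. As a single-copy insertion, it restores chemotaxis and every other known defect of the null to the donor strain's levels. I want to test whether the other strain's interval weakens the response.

Use your 6 kb clone. Overlapping fosmids with long flanks become worthwhile when essential regulatory DNA may lie beyond a construct, as when it rescues only some phenotypes. Yours already restores chemotaxis fully at single copy, so it contains what this comparison needs.

Swap in the other strain's 600 bp interval and insert both versions at the same site in the null background. Assay at least three independent lines of each, at least three times, alongside marker-only controls. A consistently weaker response after the swap would support the interval as causal.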